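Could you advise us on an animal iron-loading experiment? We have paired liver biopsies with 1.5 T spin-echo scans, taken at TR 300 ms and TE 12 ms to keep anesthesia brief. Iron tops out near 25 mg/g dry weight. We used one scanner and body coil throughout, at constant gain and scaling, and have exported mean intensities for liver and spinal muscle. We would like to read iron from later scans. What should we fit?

Use your liver column as it stands. Dividing by muscle can worsen precision on a stable scanner, since muscle brings scatter of its own, especially at your TR and under about 34 mg/g. Its small benefit belongs to TR 1200 ms.

1. Fit ln(iron) = a + b × liver mean, accounting for repeat measurements within animals.
2. Exponentiate the fitted value for each later scan.
3. Test this against the ratio by leaving out whole animals, as the evidence is still narrow.
4. Monitor a phantom, and recalibrate after any hardware or settings change.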